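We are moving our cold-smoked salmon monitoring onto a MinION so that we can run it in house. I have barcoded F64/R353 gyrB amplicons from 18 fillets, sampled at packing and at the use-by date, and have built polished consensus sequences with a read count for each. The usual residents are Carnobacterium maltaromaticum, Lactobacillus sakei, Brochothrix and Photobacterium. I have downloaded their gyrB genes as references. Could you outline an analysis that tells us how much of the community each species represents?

Add parE to your references, and credit each species with its parE reads as well as its gyrB reads. The primers copy this related gene during PCR, so changing the sequencer does not remove it. Expect it to provide most of the Carnobacterium and Brochothrix signal, about a third of the L. sakei signal, and none from Photobacterium, a proteobacterium. With your current references, a fillet dominated by Carnobacterium could appear to be dominated by Photobacterium.

Here is how I would proceed.

1. Collect both genes from multiple genomes per resident species, cut them down to the amplicon, and record gene and species for every entry.
2. Classify the consensus sequences against the whole collection at once. Let the distances within and between reference species set the thresholds, allowing for remaining nanopore errors. Conspecific strains can differ by 5–6% in gyrB.
3. Within each barcode, add a species' gyrB and parE reads, then divide by the total reads for both genes across all species. Leave the sum unhalved, because adding the genes does not appear to overstate these organisms.
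4. Follow each species' parE reads as a fraction of its summed reads. Scatter of around ten percentage points is unremarkable, but large jumps suggest sparse counts or wrong assignments. Measure these fractions afresh, as your barcoding PCR may shift them.
5. Report lineage numbers gene by gene. A gyrB consensus and a parE consensus may belong to a single strain.
6. Put a mock community through the entire workflow, and check several fillets by 16S at genus level or by species-specific qPCR. For the latter, convert proportions to loads using the total bacterial load, fit a log–log regression against qPCR, and examine each species' residuals.

I cannot vouch for the accuracy on your platform until that mock is run. Even then, regard the figures as approximate, and keep some 16S monitoring, because this marker can badly underrepresent Brochothrix and overlook unexpected genera.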